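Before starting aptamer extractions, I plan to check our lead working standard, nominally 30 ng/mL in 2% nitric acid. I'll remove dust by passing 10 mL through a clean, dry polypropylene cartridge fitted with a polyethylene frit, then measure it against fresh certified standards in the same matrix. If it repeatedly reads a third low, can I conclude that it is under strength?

A dilute solute crossing a porous solid can be waylaid by many weak contacts, much as RNA clings to beads intended only to hold vesicles. For lead ions, this requires charged or coordinating sites. DNA on Sepharose supplies plenty, and in dilute buffer it retains lead regardless of sequence, leaving the liquid depleted.

Your cartridge offers essentially none. It contains only uncharged plastic, and the nitric acid keeps any stray surface groups protonated and the lead dissolved. That is why trace metal standards are routinely kept acidified in plastic. Filter and measure as you intend, and if the reading is a third low, accept it and remake the standard.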